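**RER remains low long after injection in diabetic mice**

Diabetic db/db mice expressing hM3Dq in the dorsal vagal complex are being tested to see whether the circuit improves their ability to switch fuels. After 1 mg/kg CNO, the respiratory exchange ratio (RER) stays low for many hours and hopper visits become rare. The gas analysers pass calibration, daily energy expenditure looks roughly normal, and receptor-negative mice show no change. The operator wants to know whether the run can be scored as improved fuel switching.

**Possible cause**

The neurons may have been overdriven. A standard 1 mg/kg dose can produce a torpor-like state through brainstem circuits, with cooling, little feeding and reliance on fat. Receptor-negative mice check only for effects of the drug itself. A normal daily expenditure is also weak reassurance, because a dip lasting a couple of hours barely moves the mean.

**Immediate check**

Replot the run in hourly bins, using gas volumes in ml/h:

- RER = VCO2/VO2.
- Expenditure (kcal/h) = (3.941 × VO2 + 1.106 × VCO2)/1000.
- Fat oxidation (mg/h) = 1.67 × (VO2 − VCO2).

Look for an early trough in expenditure. During one, RER can fall without fat oxidation rising.

**Remedy**

The essential correction is to find a dose that preserves metabolic rate and body temperature.

1. Log the room temperature, as conditions below thermoneutrality encourage torpor. Habituate mice to the cages for three days and collect three days of baseline.
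2. Run vehicle alongside 0.03, 0.1, 0.3 and 1 mg/kg CNO.
3. Read body temperature, for instance with a thermal camera, before treatment and 2 and 24 hours afterwards.
4. Repeat the hourly analysis. Adopt the smallest effective dose at which temperature and expenditure both track vehicle, and list results from larger doses separately.
5. Repeat that dose in daytime, withdrawing food one hour earlier. RER below the vehicle plateau shows an effect beyond reduced eating, although delayed gastric emptying may play a part.
6. Add a conditioned taste avoidance test if reduced feeding will be described as satiety.

**If the problem remains**

Where no dose separates fuel use from suppression, report both together. Where a repeat is impossible, give the dose and the reductions, and state that a torpor-like response was not ruled out.

**Caution**

Support for 0.03 mg/kg is limited to one neuronal population in males at 22 °C. Diabetic mice may differ, so compare them with vehicle-treated animals of the same genotype. Low temperature and expenditure point towards torpor but do not prove it.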